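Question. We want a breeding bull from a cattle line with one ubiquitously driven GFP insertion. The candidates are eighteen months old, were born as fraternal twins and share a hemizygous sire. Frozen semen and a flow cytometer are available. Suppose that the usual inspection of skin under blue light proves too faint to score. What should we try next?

Model answer. Turning to sperm fluorescence would mean identifying a source by its durable product. Such products can turn up where their source is absent. In fungi, for example, a fluorescent tag keeps nuclei glowing while the protein it marked is destroyed.

Cattle twins usually exchange blood stem cells, so a non-carrier may harbour his twin's GFP-producing cells and be mistaken for a breeder.

On limited evidence, a non-transgenic marmoset with a carrier littermate can have fluorescent sperm without detectable transgene DNA. In bulls this is only a suspicion, which PCR should settle. Test sperm DNA, and skin fibroblasts frozen, thawed and recultured for at least five days to deplete blood cells. Choose a bull positive in both.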